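Dear student,

How would you know if your control were doing something?

Worm physiologists feed L-glucose, the mirror image of ordinary glucose, to mimic the sugar's osmotic load without supplying fuel. Yet it can provoke some of the same responses for reasons unrelated to osmosis. Compare only those two diets, and a real response to glucose gets dismissed.

Yeast geneticists warm cells for an hour to disable a heat-sensitive protein. The warming itself suppresses the granules that starving cells make, possibly by inducing protective chaperones. A mutant that cannot make granules then looks much like the warmed normal cells.

Both controls have already travelled some way toward the result being sought. Keep them in mind as we turn to your plan.

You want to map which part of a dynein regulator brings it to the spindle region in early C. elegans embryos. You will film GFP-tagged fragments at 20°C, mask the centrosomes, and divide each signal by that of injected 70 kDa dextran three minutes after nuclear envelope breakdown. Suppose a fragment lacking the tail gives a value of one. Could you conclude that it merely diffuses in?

Your dextran stands where the mirror sugar and the warmed cells stood, and matching it means "no effect" only if it has none itself. In fact it builds up in the spindle region after breakdown, although nobody knows why. Your fragment could be just as enriched as the dextran, and you would wrongly declare the tail essential for accumulation.

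The yeast worker can shorten the warming, but you should change the material, since dextrans of different sizes build up with nearly the same timing. Polyethylene glycol (PEG) does not build up, on the little evidence available. Try nonreactive rhodamine-PEG, taking 20–40 kDa as a first guess, and image at least three hours after gonad injection. Check that intact pronuclei exclude it and that its spindle-to-cytoplasm ratio levels off near one. Then judge every fragment against PEG, with the undivided curves alongside.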